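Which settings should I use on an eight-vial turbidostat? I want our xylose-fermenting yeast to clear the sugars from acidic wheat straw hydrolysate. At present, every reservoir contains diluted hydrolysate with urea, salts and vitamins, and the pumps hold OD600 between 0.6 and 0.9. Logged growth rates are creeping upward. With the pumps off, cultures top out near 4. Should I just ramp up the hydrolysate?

Change the feed and the dilution program first. Frequent top-ups keep supplying hexoses, while yeast turns to xylose only after hexoses and acetate. Your low ceiling suggests that even uninterrupted cultures may stop short on those nutrients. Ramping alone could give you a resistant strain that wastes the xylose.

Put 10 g/L yeast extract in the feed for five or six vials, leaving the others as they are. Run repeated batches, letting each reach its full density, and check that xylose has disappeared before diluting to OD600 0.1 or less. That deep dilution stops cells from sheltering behind their numbers. Take dense readings offline, as your sensors may saturate. Increase the hydrolysate when lag and final density no longer improve.

You need not buy extract for production, because some clones evolved this way also consume xylose with urea. Find them by screening every vial's isolates in strong hydrolysate with your cheap mix, prioritizing xylose clearance and biomass. This is not well established across strains, so compare sugar profiles between your two feeds.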